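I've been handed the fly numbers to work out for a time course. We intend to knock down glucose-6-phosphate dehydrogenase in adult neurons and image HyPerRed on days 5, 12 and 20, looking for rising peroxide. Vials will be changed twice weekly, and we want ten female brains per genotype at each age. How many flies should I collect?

Thirty per genotype assumes that a reporter stays constant while its host cells change for weeks. Yet a sweeping treatment can alter the reporter itself. Yeast pheromone does so, raising fluorescent protein per cell even from promoters that it doesn't regulate.

Here the known risk is dimming, so my knockdown could seem to lower peroxide, however many brains I imaged. Protracted redox disruption can snuff out these sensors more than age does, though the evidence is qualitative and the cause uncertain.

I'll collect sixty per genotype, plus spares and sensorless flies for background. Thirty are for imaging. Fifteen, five per age, will test responsiveness, starting with 600 µM peroxide then 10 mM pyruvate, and I'll compare only ages where every genotype passes. The last fifteen are for day-20 damage staining, with 4-hydroxynonenal normalized to N-cadherin.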